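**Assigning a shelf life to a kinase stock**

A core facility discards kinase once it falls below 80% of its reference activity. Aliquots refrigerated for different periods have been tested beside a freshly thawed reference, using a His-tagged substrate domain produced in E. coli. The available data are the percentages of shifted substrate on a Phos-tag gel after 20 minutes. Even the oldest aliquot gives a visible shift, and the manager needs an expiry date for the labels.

Do not set the date until you know how much substrate was shifted before the kinase went in. E. coli can phosphorylate a recombinant substrate, even one lacking a kinase domain, and that phosphate makes dead enzyme look active.

If the starting fraction is b, dividing endpoints gives (b + stored gain)/(b + reference gain). This ratio is pulled toward one, so the shelf life comes out too long. The frequency and size of this background are not well established, so measure it in your own lot.

1. Run substrate with and without phosphatase on both Phos-tag and ordinary gels. A slow band unique to Phos-tag that phosphatase reduces indicates prior phosphorylation. If there is none, go to step 5.
2. Treat the lot with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂. Try six hours at 37 °C, using a pilot to find the dose and time at which the band stops declining. Include a mock incubation, and watch for precipitation or degradation.
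3. Repurify on Ni-NTA so that phosphatase cannot compete with the kinase. Dialyze into reaction buffer containing neither phosphate nor EDTA.
4. Check for residual shift before aliquoting.
5. Assay all kinase samples against this single lot, at a time when product is still accumulating linearly. Include a no-kinase control and complete reactions stopped immediately.
6. Run the comparisons on one gel. Verify loading on an ordinary gel, and confirm that phosphatase reverses the new shift.
7. Calculate f = slow/(slow + fast), then gain = f(end) − f(zero).
8. Calculate retained activity as 100 × stored gain/reference gain. Set the expiry at the last tested age before this drops below 80%.

If the kinase requires a priming phosphate, omit steps 2–4, but still subtract the measured starting fraction.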